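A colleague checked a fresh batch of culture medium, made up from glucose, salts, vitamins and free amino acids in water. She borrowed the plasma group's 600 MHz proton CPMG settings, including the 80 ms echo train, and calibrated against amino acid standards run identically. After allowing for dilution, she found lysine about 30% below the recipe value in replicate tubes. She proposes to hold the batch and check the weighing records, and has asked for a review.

Her reading is sound. Lysine can look falsely low in CPMG spectra of plasma or other protein-rich fluids, where rapid binding removes signal and broadens the peak. Those samples call for a correction based on excess linewidth. This medium contains only small molecules and salts, so there is no protein to bind the lysine, and her identically acquired standards already account for ordinary relaxation losses. She should report the concentration as calculated from the sample-to-standard area ratio and dilution, hold the batch, and check how much lysine was weighed in.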